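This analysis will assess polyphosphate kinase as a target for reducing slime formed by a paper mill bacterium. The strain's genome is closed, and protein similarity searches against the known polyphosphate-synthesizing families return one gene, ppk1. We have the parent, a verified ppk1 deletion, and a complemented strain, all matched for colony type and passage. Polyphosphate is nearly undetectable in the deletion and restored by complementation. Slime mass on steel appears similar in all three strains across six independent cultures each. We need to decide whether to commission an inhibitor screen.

The usual first step is to compare the deletion with its parent and drop the target if slime persists, and that is the analysis we will use.

Such a comparison can mislead when another enzyme makes the same product, because a copy that adds little to the total may control the trait. Acinetobacter baumannii, with its two PPK1s, is an example. Our closed genome contains just one enzyme for the reaction, so the deletion already covers the family, and no further mutants are needed.

We will fit slime mass = strain by one-way ANOVA, treating independent cultures as replicates, and report Tukey confidence intervals. Before fitting, we will fix the smallest reduction that would be useful at the mill. If the interval for deletion versus parent excludes a reduction that large, we will decline the screen. If it is too wide to decide, we will add cultures.

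Results linking this enzyme to biofilm vary among laboratories, so anyone applying our conclusion to another strain should check its gene content and phenotype.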